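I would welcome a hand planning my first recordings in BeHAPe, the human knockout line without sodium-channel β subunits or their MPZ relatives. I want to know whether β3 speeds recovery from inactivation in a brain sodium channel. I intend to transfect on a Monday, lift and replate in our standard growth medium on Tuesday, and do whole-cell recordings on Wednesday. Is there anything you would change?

Change Tuesday's medium. BeHAPe cells resuspended in fresh medium bleb so badly that you cannot record from them, yet they stay smooth in conditioned medium. Let a dish of them reach confluence in IMDM with 10% fetal calf serum, give it one more week, and save the medium at 4 °C after 0.22 µm filtration. My money is on pipetting shear being a second culprit, so use a light hand. Count on several Wednesdays, as yields remain low. Start that dish now, and use its medium for all your washing, resuspension and replating.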